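Protein-coated nanoparticles that label brightly with antibodies in buffer may give only a tenth of that signal in concentrated serum. Their binding sites are still there, probably screened by loosely attached serum proteins. Repeating the measurement only makes the underestimate more precise, as it would in any assay whose target is partly inaccessible.

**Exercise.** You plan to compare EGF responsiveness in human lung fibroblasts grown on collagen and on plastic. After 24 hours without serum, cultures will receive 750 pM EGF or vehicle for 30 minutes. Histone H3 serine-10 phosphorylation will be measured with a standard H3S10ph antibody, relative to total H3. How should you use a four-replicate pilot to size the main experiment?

**Solution.** A sample-size calculation assumes that the probe can see the molecules that change. If their sites are blocked, replication cannot recover the effect.

The histone corresponds to the coated particle, and dimethylation at lysine 9 to the screening proteins, since it prevents many H3S10ph antibodies from binding. In starved fibroblasts, the detectable gain in phosphate can be restricted to dimethylated tails. The pilot would then suggest a negligible effect and an enormous experiment. Evidence across laboratories is mixed, so make testing this part of the pilot.

Serum washes off, but methyl groups stay, so a different antibody is needed. Validate one against H3K9me2S10ph using 0.5 and 1 µg peptide spots, with unmodified, K9me2 and S10ph peptides as negatives. Run the pilot with both this and the conventional antibody, each within its own linear range. Then calculate replicates from the variability of whichever mark responds and the smallest difference between surfaces that matters, keeping both antibodies in the main experiment.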